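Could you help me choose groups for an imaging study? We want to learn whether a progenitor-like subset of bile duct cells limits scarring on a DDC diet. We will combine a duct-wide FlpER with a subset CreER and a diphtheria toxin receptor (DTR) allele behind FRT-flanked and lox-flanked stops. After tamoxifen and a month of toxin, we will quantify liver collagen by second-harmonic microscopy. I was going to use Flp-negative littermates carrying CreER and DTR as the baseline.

Breed FlpER plus DTR littermates as well. A related design, Alb-DreERT2 with p16-CreERT2, gives very mild zone 1 and 2 fibrosis after four weeks of CCl4, tamoxifen and toxin in mice carrying the broad driver and DTR, with no need for Cre. Perhaps the lone remaining stop lets some receptor through. Your constructs and lineage are different and may be spared, but a Flp-negative baseline would make any such collagen look like evidence that your subset is protective.

1. Give a few FlpER plus DTR mice the complete diet and tamoxifen course, with toxin for half and vehicle for the rest. Include toxin-treated Flp-negative mice.
2. Image coded sections at fixed settings, measure each zone separately, and look for additional collagen in the Flp carriers.
3. If it rivals the effect you hope to detect and increases with toxin, test a smaller dose, confirming that collagen falls and the subset still disappears.

For the main study, compare against FlpER plus DTR littermates on the same diet, tamoxifen and toxin, as I expect them to match your background best.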